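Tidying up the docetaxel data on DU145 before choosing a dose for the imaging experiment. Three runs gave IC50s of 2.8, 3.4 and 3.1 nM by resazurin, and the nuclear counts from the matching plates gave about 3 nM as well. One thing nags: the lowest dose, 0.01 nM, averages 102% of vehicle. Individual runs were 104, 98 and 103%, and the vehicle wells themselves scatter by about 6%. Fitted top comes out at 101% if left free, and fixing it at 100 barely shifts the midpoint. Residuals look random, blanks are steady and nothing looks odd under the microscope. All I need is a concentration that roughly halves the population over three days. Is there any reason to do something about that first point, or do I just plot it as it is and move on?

Plot it as it is and move on. A mean of 102% is well within your 6% vehicle scatter, and a dose with no effect should land above 100% about half the time. Keep the point without clipping it, since it helps define the top of the curve. Either fit is fine, as long as you state which you used.

Use 3 nM for the imaging experiment, since three runs and the nuclear counts agree. Keep the seeding density per area, medium depth and three-day exposure similar, because taxane potency can shift with these. If you're changing plate format and have spare wells, adding 1.5 and 6 nM is cheap insurance.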